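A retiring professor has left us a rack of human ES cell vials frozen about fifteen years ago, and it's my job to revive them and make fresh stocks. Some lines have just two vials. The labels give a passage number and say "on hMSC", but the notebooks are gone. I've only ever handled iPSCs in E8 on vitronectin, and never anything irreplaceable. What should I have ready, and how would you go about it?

I'd revive them on inactivated human mesenchymal stromal cells (hMSCs), as labelled, and move to E8 only after banking. Fifteen years in nitrogen should do little harm, but older clump freezes often recover sparsely.

1. Ask the professor or former students about the medium and freezing method, and check their papers. Vitrified stocks, usually in straws, need a different warming protocol. Confirm provenance and hESC approvals too.
2. Prepare DMEM/F12 with 20% KnockOut Serum Replacement, nonessential amino acids, 2 mM GlutaMAX and 0.1 mM 2-mercaptoethanol, unless you find their recipe. Keep bFGF separate, since hMSCs make their own and adding more can lower recovery.
3. Get irradiated or mitomycin-treated hMSCs, and rehearse thawing and manual picking with your iPSCs. Inactivated MEFs, with 10 ng/ml bFGF to prevent differentiation, are a good fallback if the hMSCs support colonies poorly and mouse cells are acceptable.
4. Plate feeders on gelatin a day ahead, at roughly 20,000 cells/cm². Start with one vial of your best-stocked line.
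5. Thaw at 37°C until a sliver of ice remains, transfer to a tube, add 10 ml of medium dropwise, and spin at 200 g for four minutes. Resuspend gently to preserve any clumps.
6. Plate into two wells of a 12-well plate with 10 µM Y-27632 for the first 24 to 48 hours, then feed daily. These lines may be adapted to bFGF, so give one well 4 ng/ml and the other none throughout recovery, and continue with whichever gives more undifferentiated colonies. At the first change, move floating clumps onto spare feeders for a second chance.
7. Allow three weeks before giving up, adding fresh feeders if the layer thins. Colonies often take one to two weeks and look more compact than in E8.
8. Passage by cutting out undifferentiated pieces, initially at 1:1 or 1:2. Freeze two or three vials as early as possible, using CryoStor CS10 and cooling at 1°C/minute.
9. Before banking ten to twenty more, freeze matched wells as clumps and as Accutase single cells, and compare undifferentiated colonies about twelve days after thawing. On hMSCs without added bFGF, single cells may give more colonies per vial. They can also select for abnormal clones, so keep your early clump vials.

Quarantine the cultures until they test negative for mycoplasma, and check STR identity, karyotype and pluripotency markers on a test thaw. If a line's first vial fails, leave the second frozen until another line has worked, or take it to a stem cell core.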